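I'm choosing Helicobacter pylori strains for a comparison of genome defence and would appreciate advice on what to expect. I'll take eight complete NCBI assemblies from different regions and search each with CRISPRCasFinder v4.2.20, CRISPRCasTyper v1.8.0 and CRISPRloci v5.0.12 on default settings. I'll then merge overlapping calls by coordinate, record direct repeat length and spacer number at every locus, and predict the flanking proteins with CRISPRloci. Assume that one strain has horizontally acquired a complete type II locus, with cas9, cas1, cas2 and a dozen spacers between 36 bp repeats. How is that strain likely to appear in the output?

If I imagine this strain being scored wrongly even though all three searches ran cleanly, my first suspect is a shared blind spot, since agreement between programs can't reveal something they all miss. Could default settings overlook a Helicobacter system? That would take something like a very short or degenerate array, or Cas proteins too divergent to match the profiles. Here, about thirteen 36 bp repeats sit comfortably within the usual detection limits, and Cas9, Cas1 and Cas2 are well-modelled families. Repeat structure and protein homology remain recognisable after horizontal transfer, and a complete assembly removes the problem of contig breaks. A miss by all three looks very unlikely.

Working back from the final table, I'd next suspect the merge. The programs can disagree about orientation or a degenerate terminal repeat, but that should shift the repeat length by a base or two, or the count by about one spacer. It wouldn't erase the locus.

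I also wonder whether the other strains could look positive and blur the contrast. H. pylori has repetitive sequences that can attract short CRISPR-like calls. Those would mislead me only if I counted every call as a defence system, and the recorded spacer numbers and flanking proteins should readily separate them from this locus.

So I expect the strain to stand out as a clear positive. All three programs should give overlapping calls that merge into one array with repeats of about 36 bp and about twelve spacers, probably at evidence level 4 in CRISPRCasFinder. CRISPRCasTyper should assign the adjacent operon to type II, and CRISPRloci should identify Cas9, Cas1 and Cas2 beside the array. Strains without such an acquisition will probably show nothing, or only short orphan calls with no neighbouring cas operon.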